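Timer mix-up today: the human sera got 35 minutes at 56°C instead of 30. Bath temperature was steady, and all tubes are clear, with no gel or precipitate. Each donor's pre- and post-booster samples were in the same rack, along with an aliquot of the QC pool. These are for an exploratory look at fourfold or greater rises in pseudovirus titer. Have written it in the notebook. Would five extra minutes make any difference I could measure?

No, five extra minutes at 56°C is very unlikely to make a measurable difference, so go ahead and use the samples. Neutralization protocols routinely inactivate serum for 30 to 60 minutes, and IgG, which provides most of the neutralizing activity after a booster, is stable over that range.

Your setup is reassuring for three other reasons.

- Each donor's paired samples had the same treatment, so any slight loss should largely cancel out of the fold change.
- Pseudovirus titers commonly vary by up to about twofold between runs, far more than any expected effect of the extra heating.
- The steady bath and clear tubes give no sign of overheating or gross aggregation.

Run each donor's pair on the same plate, as you would anyway, and include the QC aliquot that was heated with them. If it falls within its usual range, that is all the confirmation you need. If it falls outside, compare it with a fresh aliquot heated for 30 minutes before blaming the timer, because cells or virus input are likelier explanations.

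Donors who land right around fourfold are worth repeating because of ordinary assay variation. Use the already inactivated serum for those repeats, without heating it again. Your notebook entry is enough documentation for an exploratory study.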